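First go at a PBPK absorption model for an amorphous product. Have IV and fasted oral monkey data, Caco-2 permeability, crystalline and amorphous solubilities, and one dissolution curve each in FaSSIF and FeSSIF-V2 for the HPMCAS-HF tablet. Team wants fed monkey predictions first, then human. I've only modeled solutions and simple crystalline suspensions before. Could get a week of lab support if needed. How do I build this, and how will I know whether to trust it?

Build it stepwise in GastroPlus, Simcyp or PK-Sim, but get more fed dissolution data first. Fed cyno intestinal pH is about 5–6, so FeSSIF-V2 (5.8) alone can overpredict exposure. At the acidic end HF barely dissolves, and drug may crystallize before release.

1. Fit monkey IV disposition, then fix it.
2. Convert Caco-2 to effective permeability using reference compounds.
3. Use amorphous solubility as the ceiling, with precipitation toward crystalline.
4. Fit dissolution per medium and pH, with negligible gastric release.
5. Simulate fasted monkeys, adjusting only precipitation time.
6. Switch to fed physiology (pH 5–6, emptying up to five hours), then human physiology with scaled clearance.

Spend the lab week on five-hour FeSSIF-V2 dissolution at pH 5.0, 5.5, 5.8, 6.0 and 6.5 against crystalline drug, plus a transfer test for precipitation. Check residues for crystals. No supersaturation at 5.0–5.5 warns of lower, much later fed exposure, though not how much, and may not apply to humans.

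Trust requires predicting unfitted data, ideally fed monkey AUC and Cmax within about 25%, sampled to 48 hours. Until then, vary precipitation time tenfold and permeability threefold, and report ranges, especially for humans.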